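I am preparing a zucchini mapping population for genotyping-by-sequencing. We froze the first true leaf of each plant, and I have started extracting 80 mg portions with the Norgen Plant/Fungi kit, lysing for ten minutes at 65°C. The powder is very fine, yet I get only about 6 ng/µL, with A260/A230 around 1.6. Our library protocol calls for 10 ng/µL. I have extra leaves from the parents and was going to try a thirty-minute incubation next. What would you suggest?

I would take the heat block out of the protocol. Zucchini is a squash, and young squash leaves can give roughly three times as much DNA with this kit when lysed at room temperature.

A longer incubation assumes that your DNA is still trapped in the tissue. With fine powder, the loss may instead occur at the column: hot CTAB buffer may extract more mucilage, which interferes with binding. Your low A260/A230 fits that idea, although the mechanism has not been established.

For each prep, keep your 80 mg of frozen powder and add 500 µL Lysis Buffer L with 1 µL RNase A. Vortex for 20 seconds. Let the tube stand for 10 minutes at about 25°C, inverting it two or three times, and keep it off cold surfaces so that the CTAB stays dissolved. Add 100 µL Binding Buffer I, mix, and chill on ice for 5 minutes. Clarify through the filter column at 20,000 × g for 2 minutes, then bind, wash and elute as usual.

Support for this change comes from a single laboratory, so confirm it on the parental leaves before using the population. Split about ten powders into equal masses and vary only the lysis temperature. From the fluorometric yields, compute exp(mean(ln(unheated yield / heated yield))) and apply a Wilcoxon signed-rank test. Do not cut back to five pairs, which cannot reach two-sided significance at 0.05. Check that A260/A230 moves toward 2.0–2.2 and that a gel shows intact, high-molecular-weight DNA. If heat lowers both yield and A260/A230, suspect co-extracted contaminants.

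Unheated squash extracts are suitable for genotyping-by-sequencing. Allow for threefold or greater concentrations when planning dilutions, but normalize every sample individually. If you later move to a grass or an SDS-based kit, begin with 65°C again.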